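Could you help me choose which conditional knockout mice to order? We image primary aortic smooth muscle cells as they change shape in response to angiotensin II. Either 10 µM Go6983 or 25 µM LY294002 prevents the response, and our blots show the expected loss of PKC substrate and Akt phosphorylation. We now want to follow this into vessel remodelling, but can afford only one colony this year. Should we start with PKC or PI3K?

Hold the order, because neither kinase is established yet. Both compounds reportedly affect L-type calcium channels, which smooth muscle commonly expresses. One channel effect could explain both hits, even with convincing blots, healthy cells and perfect repeats.

First, try chemically unrelated inhibitors. Use wortmannin at up to 1 µM, replenishing it and confirming that phospho-Akt stays suppressed. Choose a PKC inhibitor from a different chemical family and verify its activity too. Titrate everything with and without angiotensin II, watching for shape effects that need much more drug than kinase inhibition does.

On the same plates, test nifedipine and diltiazem separately. Add activators alone to assess sufficiency, remembering that PMA leaves atypical PKCs untested.

Then choose your mouse. A kinase earns the colony if independent perturbations agree. If its second inhibitor works biochemically but spares the shape change, the original hit was probably off-target. Should both channel blockers work, knock down the channel and measure calcium entry under your original drugs before buying a channel mutant, since concentrated blockers can also mislead.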